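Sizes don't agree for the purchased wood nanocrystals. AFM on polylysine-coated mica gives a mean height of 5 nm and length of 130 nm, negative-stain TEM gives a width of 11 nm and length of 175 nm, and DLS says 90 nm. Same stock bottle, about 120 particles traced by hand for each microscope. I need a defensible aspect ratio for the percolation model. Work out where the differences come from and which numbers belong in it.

Use an aspect ratio of about 25, from AFM length over AFM height (130/5 = 26), and run the model from about 16 to 35 as a sensitivity check. Your results are normal for wood nanocrystals, because the methods measure different things.

1. The TEM width probably includes side-by-side crystals. These bundles look twice as wide in TEM but barely taller in AFM. Stain blurs the edges too, and crystals with flattened sections tend to lie on their broad face. AFM height escapes tip broadening, though hard tapping lowers it slightly.

2. The length gap is probably sampling. Tip broadening would make AFM lengths longer, so it can't explain this. TEM tracing tends to miss faint short crystals and count staggered bundles, while polylysine retains small fragments. With a typical 40% spread, 120 particles gives standard errors of about 5 to 6 nm, so more counting won't close a 45 nm gap.

3. DLS gives the diameter of a sphere that diffuses at the same rate. A value of 90 nm is plausible for these rods, but use it only to monitor aggregation.

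The quickest check is to retrace your existing images with one rule for isolated single particles. If the TEM values fall towards 7 nm and 130 to 150 nm, bundling explains most of the difference. If the width stays near 11 nm, treat the particles as ribbons with an equivalent diameter of about 7.4 nm, the geometric mean of width and height, giving a ratio of 18 to 24.

For the final figure, pair length and height for each AFM particle, ideally on 300 or more, and report both number and weighted averages, since long rods dominate percolation. The usual estimate of 0.7 divided by aspect ratio gives a threshold of 2.7 vol%. TEM alone (16) gives 4.4 vol%, while TEM length over AFM height (35) gives 2.0 vol%, an optimistic bound because it mixes populations.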